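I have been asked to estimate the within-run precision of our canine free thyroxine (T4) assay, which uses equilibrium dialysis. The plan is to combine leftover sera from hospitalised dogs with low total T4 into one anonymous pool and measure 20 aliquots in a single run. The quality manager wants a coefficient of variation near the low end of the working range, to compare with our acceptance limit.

The source of the serum makes me pause. Acutely ill dogs with low total T4 can have low dialysis free T4 without being hypothyroid. How often depends on the laboratory, so anyone interpreting patient results should check their own laboratory's rate in that group and repeat low results after recovery.

But what am I inferring? This is one anonymous pool, and the question is how closely repeated measurements of it agree. No dog receives a diagnosis. Whether the donors were hypothyroid or simply ill makes no difference to the calculation, and following them up would add nothing to it. The ordinary replicate experiment is right.

1. I will write down the acceptance limit before starting and make sure that the pool's free T4 lies within the measuring range. Results given only as below a limit would be useless for calculating scatter.
2. I will mix the pool thoroughly and divide it into 20 aliquots, handling them all alike.
3. Each aliquot will go through its own dialysis cell and then the assay, with one operator, reagent lot and calibration. Reading a single dialysate repeatedly would miss the variation from dialysis itself.
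4. I will plot the results in run order to look for drift, and exclude a value only for a documented technical fault.
5. I will calculate the mean and then the sample standard deviation, s = √[Σ(x − mean)² / 19].
6. I will calculate the coefficient of variation as 100 × s / mean and compare it with the limit.

The report will give the mean concentration and the number of replicates alongside that percentage, since precision changes with concentration. Serum from these patients is sensible material because it resembles what we routinely receive. I will book the run as planned and accept the within-run precision if it meets our limit.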